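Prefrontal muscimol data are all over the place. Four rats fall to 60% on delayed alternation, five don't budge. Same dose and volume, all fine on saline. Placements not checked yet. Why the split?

My bet is cannula placement. A clean split at one dose often means that some tips are in prelimbic or infralimbic cortex and others are too dorsal, or that only one side is getting drug. I'd check these in order of likelihood, but finish any behavioral tests before perfusing.

1. The tips may be off target. Infuse fluorescent muscimol or dye at your usual volume before perfusion, map the sites blind to performance, and adjust your coordinates accordingly.

2. Delivery may be failing. Check injector projection, flow and leaks, and follow an air bubble in each line during infusion. Leave the injectors in for a minute or two to limit backflow.

3. The unaffected rats may be bridging the delay with posture, or be overtrained. Compare baselines and look on video for rats waiting oriented toward their next choice. Longer, variable delays should help expose a deficit.

The quickest test is to repeat muscimol and saline in all nine with flow verified. If rats swap categories, suspect delivery or noise, since 60% versus 80% is only two trials in a ten-trial session. If the same five resist, try a longer delay, then a modestly higher concentration at the same volume.

Check latencies and side perseveration in the four responders too, and base any exclusions on histology alone.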